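A product's name leaves some of its properties unsettled, and experiments can respond to exactly those. Chemists who grow fluorescent gold clusters inside the protein albumin get a slightly dimmer glow from the defatted grade. Ordinary albumin carries fatty acids that brighten the clusters, probably by making their surroundings stiffer or less polar. Anyone using a single jar would get consistent numbers, and might take them to describe albumin in general when they partly describe the jar.

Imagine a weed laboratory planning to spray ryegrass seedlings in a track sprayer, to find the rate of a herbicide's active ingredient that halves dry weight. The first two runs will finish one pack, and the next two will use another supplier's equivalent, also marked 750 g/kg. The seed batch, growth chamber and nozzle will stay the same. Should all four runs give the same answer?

The supply changes midway, with no overlap between old and new. Under that arrangement, results tend to cluster within each source and may jump between them. The two packs are like the two albumins, sharing a name but perhaps not a composition. If the second is weaker, the ryegrass will seem suddenly more tolerant, and if stronger, more sensitive. The packs may also agree, and nothing printed on them tells us which to expect.

With pesticides, the first thing to check is the amount of the named ingredient itself, which can lie anywhere from about a quarter below the label to over a third above. The laboratory should assay three portions of each pack against a certified standard and weigh accordingly. It should then analyse the spray solutions, measure deposits before, during and after each series, and plot dry weight against concentration times deposit. Saving some of the first pack to spray beside the second should show whether any difference survives that correction.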